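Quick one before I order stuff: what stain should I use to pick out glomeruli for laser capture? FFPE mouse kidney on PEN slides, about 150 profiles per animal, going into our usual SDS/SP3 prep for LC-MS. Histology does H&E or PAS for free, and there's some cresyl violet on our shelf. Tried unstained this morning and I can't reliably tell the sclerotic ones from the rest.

Use the free H&E, stained lightly, so there's no stain to order. Sclerosis shows as solid pink, poorly cellular areas with lost capillary loops, and H&E tissue is widely used for LC-MS. Just reduce and alkylate on the beads after the SP3 protein washes. Adding DTT and iodoacetamide straight to H&E lysate can cost most of your peptide, probably because of the eosin.

PAS shows sclerosis best, but periodate oxidises glycans and some amino acids and creates reactive aldehydes, so I'd keep it off the tissue you collect. If the lesions are subtle or segmental, get PAS on an adjacent glass section and use the scan as a map. Mouse glomeruli are only about 70 µm across, so it needs to be the very next section. Cresyl violet is gentle and good for finding glomeruli, but shows matrix poorly, so it would also need the PAS map.

For the first run, I'd do the following:

1. Request 6 to 8 µm sections on PEN, each with a neighbouring 3 µm PAS section. Treating the PEN slides with UV for 30 minutes beforehand helps adhesion.
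2. Ask for about 30 seconds in Mayer's haematoxylin and 5 to 10 seconds in eosin, followed by ethanol dehydration and air drying. Specify no coverslip, or they may mount it routinely.
3. Collect 150 profiles each from H&E and unstained sections of a spare kidney, and compare total peptide signal after SP3, injecting the same fraction of each.

That comparison is worthwhile because 150 profiles is only about 0.5 mm², probably a few hundred nanograms of peptide at best. Keep lysis to around 20 µL in low-binding tubes and check that the pieces have left the cap. If H&E recovery is poor, cut unstained or cresyl violet sections from the PAS map, or skip the beads and use a one-pot DDM digest.

Match samples by total dissected area rather than profile count, since sclerotic tufts can differ considerably in size.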